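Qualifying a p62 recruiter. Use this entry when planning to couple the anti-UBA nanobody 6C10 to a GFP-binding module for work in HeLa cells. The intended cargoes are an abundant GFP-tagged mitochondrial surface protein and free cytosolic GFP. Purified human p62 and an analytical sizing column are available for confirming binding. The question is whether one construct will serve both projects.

1. Run p62 with and without 6C10, beside binder alone and K7A/D69A p62. This nanobody disrupts oligomers despite binding far from their PB1 contacts.
2. Keep every fraction, because the complex elutes late, near that assembly-defective mutant.
3. Confirm intact, soluble p62 on gels, since proteolysis or precipitation also empties the void.
4. Proceed with the abundant mitochondrial target, whose scaffold partly substitutes for oligomerization.
5. Expect that free GFP may persist, probably because assembly is lost. For that project, first try a binder preserving both assembly and ubiquitin binding.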